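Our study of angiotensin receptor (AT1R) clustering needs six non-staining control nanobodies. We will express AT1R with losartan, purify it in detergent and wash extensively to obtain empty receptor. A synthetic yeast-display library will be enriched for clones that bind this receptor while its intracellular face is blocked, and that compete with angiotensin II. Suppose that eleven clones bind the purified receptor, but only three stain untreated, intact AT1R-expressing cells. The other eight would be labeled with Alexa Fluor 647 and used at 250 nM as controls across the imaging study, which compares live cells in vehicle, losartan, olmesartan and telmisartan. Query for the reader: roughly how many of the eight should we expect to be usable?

I have eight clones that fail to stain untreated cells, but I need them to stay dark in three drug conditions as well. They were selected to bind AT1R, so the reason they fail matters.

Some might recognize a surface exposed only in detergent, or an epitope hidden by the membrane or glycans. Those could stay negative throughout. Intracellular binders would too, but blocking that face and requiring angiotensin II competition should have removed most of them. Weak affinity is possible, although 250 nM is enough to reveal fairly modest binding. Fluorophore stickiness could add background, but I see no reason for it to dominate.

I am more troubled by the receptor's history. It was expressed with losartan, and washing does not prove that it is empty. Losartan dissociates fairly readily, which argues against carryover, but a lipophilic drug can linger with detergent, and a nanobody covering the pocket could trap it. Even truly empty receptor in detergent may favor an inactive conformation that is rare on untreated cells. Either route could enrich clones that bind well only when an antagonist occupies or stabilizes the receptor. Competition with angiotensin II would not exclude them, because the peptide fills extracellular space that a small antagonist can leave available.

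That would explain why so many bind purified receptor yet miss untreated cells, and my imaging conditions would supply exactly what they lack. Olmesartan and telmisartan share losartan's pocket but differ in shape, so each could recruit different clones. Because all eight came through one selection, their failures would also be correlated. Drug-dependent staining could then masquerade as drug-induced clustering.

I expect roughly two of the eight to be usable, possibly none, and would not count on six. The risk is that most stain once an antagonist is present; I think this more likely than not, though the count is uncertain. I would use six nanobodies against irrelevant targets instead, confirming that each labeled control stays negative at 250 nM in all four conditions.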